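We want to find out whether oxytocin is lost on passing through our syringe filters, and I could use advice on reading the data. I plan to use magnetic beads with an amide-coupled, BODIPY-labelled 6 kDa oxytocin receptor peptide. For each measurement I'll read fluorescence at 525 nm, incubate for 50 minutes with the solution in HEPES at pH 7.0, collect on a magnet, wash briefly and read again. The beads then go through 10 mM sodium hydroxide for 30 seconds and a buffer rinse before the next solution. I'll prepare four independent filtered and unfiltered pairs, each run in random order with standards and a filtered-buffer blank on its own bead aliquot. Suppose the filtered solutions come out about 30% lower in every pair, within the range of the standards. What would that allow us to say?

Let's start with what we measure, which is the change in bead fluorescence during an incubation, converted to oxytocin concentration using standards on the same beads. For a false loss, something has to make those beads respond less specifically when they meet the filtered solution.

The sodium hydroxide is our first candidate, because base can degrade BODIPY or alter the peptide, and reused beads might gradually lose their response. But 10 mM is about pH 12, and we apply it for only 30 seconds. Amide links easily survive that, and dye damage per cycle should be small. We would need an apparent drop of about 30% between the members of a pair, with the filtered one always coming later. Random order makes that sequence unlikely, and damage that large would be obvious in the fresh reading we take before each incubation and in the standards. The same goes for beads lost during washing. Gradual wear could add scatter, but it is a poor explanation for a similar deficit in all four pairs.

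We should also ask whether the filter sheds something, such as a wetting agent, that changes the dye's fluorescence. Our filtered-buffer blank would show that. An extractable that blocked binding without affecting the blank is conceivable, but nothing here points to one. By comparison, adsorption of a dilute peptide to a membrane and its housing is entirely ordinary, and it readily reaches this size.

So, with unremarkable blanks and the 30% calculated from the standard curve, we can say that filtration removes roughly 30% of the oxytocin, most likely by adsorption. That figure applies to this filter type, buffer, concentration and volume, since binding sites can saturate and the fractional loss may shrink as more peptide passes through. To reduce it, we could discard the first portion of filtrate or try a lower-binding membrane.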